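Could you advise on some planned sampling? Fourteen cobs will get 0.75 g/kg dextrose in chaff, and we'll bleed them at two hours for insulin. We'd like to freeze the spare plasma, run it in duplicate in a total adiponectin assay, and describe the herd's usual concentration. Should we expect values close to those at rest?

Borrowing a sample taken after a challenge makes me ask exactly what is being measured. A sum can remain level while its parts shift, so trouble starts when someone assumes that one part is equally steady. That happens with high molecular weight adiponectin, which gains roughly 20–50% during this test while the total appears stable. That form must be drawn before the meal, or a low resting concentration may be missed.

Your assay, however, measures the total itself, the very quantity that changes little after the glucose meal. So yes, expect values close to resting ones. Use the spare two-hour plasma as planned, and report the results as total adiponectin.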